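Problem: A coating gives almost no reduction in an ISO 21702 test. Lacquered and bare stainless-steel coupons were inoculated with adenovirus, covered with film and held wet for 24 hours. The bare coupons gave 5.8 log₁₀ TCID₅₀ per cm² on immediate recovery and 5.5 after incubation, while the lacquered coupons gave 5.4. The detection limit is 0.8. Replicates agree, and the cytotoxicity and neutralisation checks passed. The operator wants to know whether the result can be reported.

Check: Look at the absolute titres before accepting any small reduction. A near-zero value can mislead when the bare substrate itself removes much of the infectious virus, as stainless steel can with coronavirus OC43 during long wet contact. An active coating is then being compared with another active surface. The warning signs are a loss on uncoated specimens well above roughly 1 log, or titres near the detection limit. Either would justify a repeat with inert plastic dishes incubated alongside.

Finding: Neither sign is present. The bare coupons lost only 0.3 log in 24 hours, and that figure includes both natural decay and any effect of the steel. They finished 4.7 log above the detection limit, leaving ample room for an active lacquer to show itself.

Action: Use the standard calculation, uncoated minus coated, which is 5.5 − 5.4 = 0.1 log. With the usual validity criteria met, report that the lacquer showed no meaningful activity against this adenovirus under these conditions. No additional control or repeat is needed.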